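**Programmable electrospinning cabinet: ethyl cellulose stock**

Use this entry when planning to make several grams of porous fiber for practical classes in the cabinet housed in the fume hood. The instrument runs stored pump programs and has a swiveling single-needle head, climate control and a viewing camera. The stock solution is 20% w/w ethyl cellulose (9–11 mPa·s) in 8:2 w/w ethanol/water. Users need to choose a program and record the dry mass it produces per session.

The usual program raises the feed gradually and is halted once the camera shows an unsteady jet. With this solution, that happens around 10 mL/h, far short of the steady spinning available at 150 mL/h.

1. Swivel the head downward, since horizontal spinning develops pores poorly.
2. Use a 22 G needle, 20 cm, 15 kV, 25 °C and 40% humidity, because the behavior may not carry over to other settings.
3. Program separate ten-minute collections at 1, 30 and 150 mL/h. Continue even if the jet breaks up at 30, because the final stage gives over 100 times the output of the first.
4. Stay for that stage, as the pump could stall.
5. Dry, weigh and examine the product by microscope to confirm that it is fibrous. Expect about 4 g, or roughly 80% recovery, of porous fibers that are thicker and somewhat weaker than slow-fed ones.
6. If it is wet or fused, recheck the solution and try 100 mL/h, then slow feeding if needed. If the jet was steady and the fibers are separate and free of beads, save the 150 mL/h program for short sessions.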